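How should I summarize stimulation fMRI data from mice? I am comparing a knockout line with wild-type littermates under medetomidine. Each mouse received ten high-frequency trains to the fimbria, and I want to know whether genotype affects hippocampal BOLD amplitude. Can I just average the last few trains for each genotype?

Check each mouse's first hippocampal response beforehand. In rats, it stays elevated in about half of sessions, probably from afterdischarges, and those sessions have larger late responses too. An unequal mix could thus masquerade as a genotype difference in amplitude.

Blind to genotype, label sessions by prompt or slow recovery, average each mouse's stable late trains, and compare genotypes within each label. Also give counts and the overall comparison, since genotype might influence the label. The rat evidence is thin and may not transfer, so split only if your recovery times form two clusters.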